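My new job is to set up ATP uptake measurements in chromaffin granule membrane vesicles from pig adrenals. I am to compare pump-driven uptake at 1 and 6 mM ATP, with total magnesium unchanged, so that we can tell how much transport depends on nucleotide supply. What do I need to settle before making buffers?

Chloride comes first. In bovine vesicles, its optimum climbs from roughly 5 to 20 mM as ATP rises, and excess chloride collapses uptake despite a largely intact potential. Pig needs its own curves. At both ATP levels, I'll run triplicates at 0, 2, 5, 10, 20, 50 and 100 mM chloride, subtracting blanks with 1 µM concanamycin B. I'll use gluconate balancing and creatine kinase regeneration, avoiding inhibitory phosphoenolpyruvate, sulfate and phosphate. A curve with negligible uptake throughout settles nothing. If one concentration is near both peaks, I'll keep it. Otherwise, each ATP level gets its own.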